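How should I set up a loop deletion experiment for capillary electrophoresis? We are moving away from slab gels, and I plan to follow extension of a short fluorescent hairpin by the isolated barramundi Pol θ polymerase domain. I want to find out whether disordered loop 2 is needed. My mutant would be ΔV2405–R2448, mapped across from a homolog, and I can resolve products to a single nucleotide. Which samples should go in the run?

Most people would run that mutant against wild type and blame the loop for the missing products. However, the cut also removes R2448, a hinge arginine at the primer, and sharper peaks cannot separate those two losses.

Check copied endpoints against a DNA-bound structure. Since yours removes a contact, also purify the interior deletion ΔP2402–P2441 and the add-back ΔV2405–M2447, which restores only that arginine. Both extend a short hairpin roughly like wild type. Titrate all four proteins from 0.5 to 500 nM, and assign the defect to the boundary when the add-back recovers.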